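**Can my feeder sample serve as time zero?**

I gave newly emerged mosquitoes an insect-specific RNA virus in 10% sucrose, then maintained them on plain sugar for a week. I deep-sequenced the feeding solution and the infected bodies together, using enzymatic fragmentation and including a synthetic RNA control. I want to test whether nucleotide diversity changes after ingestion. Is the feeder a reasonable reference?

Use the feeder as time zero and run your planned comparison. Equalize depth, call variants per sample above the control's error background, and average 1 − Σp² over shared sites, with p representing each allele's frequency. Then compare each body with the feeder.

Feeders containing blood deserve more caution, because probable guanine oxidation can add rare G>U calls and overstate starting diversity. With those, you would first compare all twelve substitution types against the bodies. Your virus was delivered in sugar water, so that concern gives you no reason to discard G>U calls.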